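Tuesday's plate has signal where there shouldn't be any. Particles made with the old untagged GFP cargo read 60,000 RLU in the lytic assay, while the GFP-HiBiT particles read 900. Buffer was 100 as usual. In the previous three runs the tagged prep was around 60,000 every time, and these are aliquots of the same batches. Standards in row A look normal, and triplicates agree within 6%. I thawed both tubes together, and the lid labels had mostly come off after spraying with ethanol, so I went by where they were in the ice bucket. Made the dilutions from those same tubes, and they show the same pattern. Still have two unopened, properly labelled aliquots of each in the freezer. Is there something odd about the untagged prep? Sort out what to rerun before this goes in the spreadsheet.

The two tubes were almost certainly swapped. The supposedly untagged prep gave exactly the usual tagged reading, and the tubes were identified only by their position in the ice. Normal standards and tight triplicates show that the assay worked, while the dilutions would simply inherit the swap. Nothing here suggests a problem with the untagged batch.

One small rerun should settle it:

1. Thaw one labelled aliquot of each, marking the tube sides with ethanol-resistant pen first. That leaves one of each in reserve.
2. Run both in triplicate at Tuesday's dilution, with buffer and standards. Include Tuesday's leftovers if available.
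3. Leave empty wells between tagged and untagged samples to limit light bleeding from bright neighbours or slight carryover.

If the fresh tagged aliquot reads around 60,000 and the untagged one is low, enter the rerun values and record Tuesday's plate as excluded for a probable tube swap, keeping its raw data unchanged. Anything else treated from Tuesday's tubes needs the same flag.

If the fresh aliquots also read backwards, the mix-up probably happened during aliquoting. A HiBiT blot, or an anti-GFP blot alongside a known control, would help establish which is which. The untagged prep may stay near 900 even in isolated wells, since MMLV/VSV-G particles can give some lytic signal without any tag. If that matches earlier runs, treat it as particle background, which matters little against 60,000.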